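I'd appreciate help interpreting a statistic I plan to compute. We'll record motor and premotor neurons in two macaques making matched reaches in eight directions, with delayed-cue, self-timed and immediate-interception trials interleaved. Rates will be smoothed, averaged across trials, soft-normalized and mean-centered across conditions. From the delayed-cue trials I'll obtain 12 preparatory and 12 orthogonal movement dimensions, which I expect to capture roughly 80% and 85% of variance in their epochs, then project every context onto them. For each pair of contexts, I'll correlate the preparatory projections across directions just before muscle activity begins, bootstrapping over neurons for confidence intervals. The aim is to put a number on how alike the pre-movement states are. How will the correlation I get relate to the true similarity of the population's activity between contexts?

I picture a neuron holding its directional preference through a delay, building it gradually when self-timed, and acquiring it abruptly during interception. Could the latter two recruit patterns that my delayed-cue dimensions miss? They could, and the 80% applies only to the fitted context. But to inflate similarity seriously, that activity would have to be large, direction-dependent and outside all twelve dimensions. With the same neurons about to drive matched reaches, I think that is unlikely. I can check by comparing the variance captured across contexts at that moment.

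Is the neuron still preparing when I measure it? Movement activity is already rising, and smoothing pulls some backwards. The orthogonal movement dimensions should absorb most of it, so I expect little inflation.

Noise in the trial averages pushes the correlation down, although projection removes much of that noise. Bootstrapping neurons won't correct the remainder, but split-half reliability will size it.

I therefore expect a fair estimate, probably slightly low from noise, of how alike the direction-specific preparatory patterns are. I would describe it that way, because mean-centering removes direction-independent activity and correlation ignores overall amplitude. A high value would mean a shared preparatory pattern, without requiring identical total activity.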